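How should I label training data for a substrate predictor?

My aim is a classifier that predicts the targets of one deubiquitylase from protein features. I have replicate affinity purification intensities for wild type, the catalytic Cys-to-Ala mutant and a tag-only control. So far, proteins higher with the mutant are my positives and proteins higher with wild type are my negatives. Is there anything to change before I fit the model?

Change the negatives, because they may include real substrates. This kind of mutant can stop binding a target that wild type captures, probably because free ubiquitin obstructs it, so your model could learn the labels backwards.

Label a protein as a candidate if either bait enriches it twofold over the tag at 5% FDR, including those exclusive to wild type. Treat the remainder as unlabelled. Nobody can assume the effect for your enzyme from the sparse evidence, so request a blot for mutant-bound free ubiquitin, and have some candidates assayed for deubiquitylation.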